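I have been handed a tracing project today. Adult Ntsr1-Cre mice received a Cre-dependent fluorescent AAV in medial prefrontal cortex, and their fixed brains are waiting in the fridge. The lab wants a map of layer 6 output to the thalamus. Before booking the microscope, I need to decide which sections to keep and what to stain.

Fluorescent axons come from whichever infected cells make Cre, so my map will follow those cells wherever they sit. This line earned its layer 6 reputation in primary cortex, and prefrontal results are mixed. GN220 can label relatively few layer 5a cells that densely innervate nucleus accumbens, with none in layer 6. A line listed as GN209 can label mainly layer 6 corticothalamic cells, plus scattered layer 5 cells. The evidence is thin, and whether founder line explains it is untested, so I must check our brains.

First I will look up our founder line. Then I will keep sections every 300 micrometers through the whole brain and immunostain the reporter to reveal thin axons. At the injection site I need calbindin for layer 2/3, Ctip2 for layers 5b and 6, and FoxP2 for layer 6. Layer 5a is the gap between the first two bands.

Above all, I will image both accumbens and mediodorsal thalamus, and count labeled cells before interpreting absent axons. With thalamic images alone, I might discard a perfectly good injection.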